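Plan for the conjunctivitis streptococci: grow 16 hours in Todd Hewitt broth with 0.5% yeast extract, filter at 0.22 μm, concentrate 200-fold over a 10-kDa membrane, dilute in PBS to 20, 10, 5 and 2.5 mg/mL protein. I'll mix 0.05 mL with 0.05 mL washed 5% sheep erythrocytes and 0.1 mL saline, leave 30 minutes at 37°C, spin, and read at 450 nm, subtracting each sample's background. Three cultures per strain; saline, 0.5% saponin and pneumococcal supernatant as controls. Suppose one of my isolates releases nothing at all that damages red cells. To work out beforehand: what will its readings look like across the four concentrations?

With nothing damaging coming from the isolate, any lysis would have to come from the medium or the handling. Could broth concentrated 200-fold lyse the cells by itself? That would need either a harmful salt concentration or pH, or a lytic ingredient large enough to be retained. Salts, sugars, fermentation acids and most peptides pass through a 10-kDa membrane, so they stay near their original concentrations. The sample is then diluted in PBS and makes up only a quarter of the 0.2 mL reaction, leaving the cells close to isotonic and neutral. What is retained from the broth is mainly larger peptides and polysaccharides from meat and yeast, which have no expected lytic activity. Final protein will be 5, 2.5, 1.25 and 0.625 mg/mL, an unremarkable load for red cells over 30 minutes.

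The concentrate will probably be brown and absorb at 450 nm, so raw readings may rise with concentration. Subtracting each dilution's own background removes that, leaving only the slight spontaneous haemoglobin release also seen in saline.

This isolate should therefore give an intact red pellet in every tube, and corrected readings at about the saline value at 20, 10, 5 and 2.5 mg/mL in all three cultures. Saponin will give complete lysis, and the pneumococcal preparation should give clear lysis if its pneumolysin is active. Against those, the isolate will be a flat line at roughly 0% haemolysis, with small scatter and no dose response.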